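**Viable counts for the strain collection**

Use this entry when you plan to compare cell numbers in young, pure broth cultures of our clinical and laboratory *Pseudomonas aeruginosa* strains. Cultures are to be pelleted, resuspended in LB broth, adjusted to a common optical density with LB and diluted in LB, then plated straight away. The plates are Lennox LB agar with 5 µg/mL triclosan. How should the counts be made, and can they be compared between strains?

Make the counts on the triclosan plates in the usual way. This agar undercounts *P. aeruginosa* when the cells have first been handled in phosphate-buffered saline (PBS) for about 30 minutes, and the size of that loss differs between strains. Here, the cultures are pure and stay in LB at every step, which prevents the loss.

1. Label the plates and fill the dilution tubes before harvesting. LB permits growth, so any time spent preparing after resuspension can raise the count.
2. Pellet each culture and resuspend it thoroughly in LB. Clumps give single colonies from several cells, so the suspension needs to be even.
3. Read the optical density against an LB blank and adjust it with LB. A common starting density lets you plate the same range of dilutions for all strains.
4. Transfer 100 µL into 900 µL of LB, mix, and repeat to make a tenfold series. Change tips at every transfer, because carryover inflates the later dilutions.
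5. Promptly spread 100 µL from each of three neighboring dilutions on duplicate plates. Handle only a few strains at once, so that none has much longer to multiply than the others.
6. Incubate overnight at 37 °C and count plates bearing about 30–300 colonies. Sparser plates give noisy estimates, and colonies merge on crowded ones.
7. Multiply the mean count by the dilution factor and divide by 0.1 mL. This gives colony-forming units per milliliter of adjusted suspension. Multiply by any dilution made in step 3 if you need the original culture's value.
8. Check that counts fall roughly tenfold per dilution, and repeat with independent cultures, so that a pipetting slip isn't read as a strain difference.

No change of agar or correction factor is needed. Report the triclosan counts and compare the strains directly.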